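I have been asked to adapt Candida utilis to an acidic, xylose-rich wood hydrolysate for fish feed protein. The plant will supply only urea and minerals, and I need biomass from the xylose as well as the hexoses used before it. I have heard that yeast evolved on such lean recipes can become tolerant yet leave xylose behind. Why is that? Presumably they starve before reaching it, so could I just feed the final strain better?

I should separate the effect from my story about it. Xylose-engineered Saccharomyces evolved in acidic sulfite liquor with urea and minerals reaches low densities and can leave almost all the xylose. Yeast extract supplied afterwards does not repair that, so I cannot count on late feeding. Evolving with extract to high density does give some lines that use xylose on the lean recipe.

My starvation idea is close to the best guess, which is that underfed cultures stop early and get selected only for surviving and starting quickly. But the density at transfer could be the bigger influence, so I should change food and density together. Nor can I assume Candida behaves alike.

First I will grow the parent in the strongest hydrolysate it tolerates, with each supplement, and measure xylose at transfer time. If lean cultures finish it, and keep doing so as strength rises, I will stay lean. Otherwise I will add several lines with 10 g/L yeast extract, transferred at an OD600 of about 20 or more. I will screen their isolates with urea and minerals and choose by xylose consumption in hydrolysate at the plant's pH.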